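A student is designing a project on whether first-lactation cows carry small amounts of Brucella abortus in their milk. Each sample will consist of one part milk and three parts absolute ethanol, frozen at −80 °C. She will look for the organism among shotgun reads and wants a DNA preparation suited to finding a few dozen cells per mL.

Question 1: Which preparation should she choose, given the ethanol?

She should deplete host DNA, because cow sequence can overwhelm so rare a target in a total extract. Storage in 75% ethanol does not prevent this. B. abortus is still detected at a few tens of cells per mL after HostZERO, although detection does not mean that most of its DNA is recovered.

Question 2: What does she do at the bench?

Working in appropriate containment until inactivation, she pellets about 4 mL of mixture, representing 1 mL of milk, at 16,000 × g. She resuspends it in 200 µL of PBS and follows HostZERO, beating for 3 minutes at 50 Hz in a precooled mill. She also sequences target-free milk and blanks, because practitioners find that kit DNA can make Pseudomonadaceae look enriched.

Question 3: Can she assume the same success for another species?

No, because it may withstand the treatment less well. She should compare spiked, stored milk with and without depletion by qPCR, confirm by sequencing at realistic levels, and adopt depletion wherever detection improves.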